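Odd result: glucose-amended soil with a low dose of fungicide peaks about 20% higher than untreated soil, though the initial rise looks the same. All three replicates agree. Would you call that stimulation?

Not yet. The difference is probably real, but an unchanged initial rise suggests the same starting activity and growth rate. A 20% higher peak needs only about a quarter of a doubling more before something runs out, so I would report it as increased peak heat flow.

My best bet is that suppressing fungi leaves more glucose or nutrients for fast-growing bacteria, concentrating the same heat into a sharper peak. Next, killed biomass or the formulation may supply extra carbon or nitrogen, particularly if you used a solvent the controls lacked. Stressed cells can also release more heat per unit of growth.

The quickest check is to integrate your existing curves until they return to baseline. Equal total heat means mainly a change in timing, while more heat suggests extra substrate or less efficient growth. Check oxygen too, since each millilitre of headspace air supports only about 4 J, and exhausting it would make totals look equal regardless.

Next time, include a solvent or formulation blank, fungicide without glucose, and several doses, all at matched moisture. Add a treated and untreated pair with ample nitrogen and phosphorus, where a vanishing difference would point to nutrient supply. I would only call it growth stimulation if an independent biomass measure also rose beyond that of the blank.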